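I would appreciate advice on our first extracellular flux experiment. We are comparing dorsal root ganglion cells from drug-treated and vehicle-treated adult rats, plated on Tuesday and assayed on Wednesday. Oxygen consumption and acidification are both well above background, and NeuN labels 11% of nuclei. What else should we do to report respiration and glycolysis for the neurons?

You probably need only one extra control. That 11% invites purification, yet neurons are so large that both signals, including acidification, may already be mostly theirs. This rests on little evidence, so measure it.

Using uncoated wells, rinse away the lightly attached neurons from several shortly after Tuesday's plating. Assay everything together on Wednesday, then stain to show that ample non-neuronal cells survived rinsing. Scale each background-corrected rinsed rate to the unrinsed wells' non-neuronal count and divide by the unrinsed rate. If those fractions are too small in both groups to explain the drug effect, leave your cultures unpurified.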